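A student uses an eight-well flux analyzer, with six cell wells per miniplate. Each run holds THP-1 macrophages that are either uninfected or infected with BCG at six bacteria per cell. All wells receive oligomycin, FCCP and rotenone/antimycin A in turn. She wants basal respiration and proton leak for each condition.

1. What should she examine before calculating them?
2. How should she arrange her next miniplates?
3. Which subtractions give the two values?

1. She should compare final and baseline oxygen consumption. In heavily infected macrophages, FCCP followed by the inhibitors can inflate the final rate. Subtracting it understates both parameters, turning them negative if it exceeds baseline.

2. Three wells per miniplate should get vehicle instead of FCCP, with runs repeated for replication. Evidence for the effect is sparse, and comparing the two halves tests it.

3. Background is the mean post-inhibitor minimum of that condition's vehicle wells. Basal respiration equals last baseline minus background, and leak equals the oligomycin minimum minus background.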